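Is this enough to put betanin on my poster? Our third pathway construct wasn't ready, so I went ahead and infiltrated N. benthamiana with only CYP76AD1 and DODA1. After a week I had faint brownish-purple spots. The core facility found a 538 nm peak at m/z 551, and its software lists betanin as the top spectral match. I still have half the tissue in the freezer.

That signal appears because the leaf's own enzymes glucosylate the betanidin your constructs produce. They probably use position 6, so you most likely have gomphrenin I. Betanin carries its glucose at position 5, but also gives m/z 551 and absorbs around 538 nm, so the software match cannot decide.

Send the facility fresh extract plus gomphrenin I and betanin standards. Ask for a gradient that separates the two, a retention time comparison, and separate spikes. The host's preference isn't firmly established, so write "betanidin glucoside" until you see which standard coelutes.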